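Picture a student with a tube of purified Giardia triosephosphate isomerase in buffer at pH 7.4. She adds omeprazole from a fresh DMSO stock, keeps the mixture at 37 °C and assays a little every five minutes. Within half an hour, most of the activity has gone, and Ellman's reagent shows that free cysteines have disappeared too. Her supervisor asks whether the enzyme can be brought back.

You might promise her that dithiothreitol (DTT) will work, since it cleaves omeprazole's gastric disulfide. But her drug never met acid. At neutral pH, cysteine can form a reduction-resistant adduct, probably through a carbon-sulfur bond at benzimidazole carbon 2. She should add 5 mM DTT midway through inactivation, follow activity beside a DTT-free sample, and count thiols in desalted protein before and after reduction. Expect the decline to stop with neither measurement recovering. That plateau means free drug was quenched. Only a rise shows reversal. The bond assignment remains tentative and needs mass spectrometry.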